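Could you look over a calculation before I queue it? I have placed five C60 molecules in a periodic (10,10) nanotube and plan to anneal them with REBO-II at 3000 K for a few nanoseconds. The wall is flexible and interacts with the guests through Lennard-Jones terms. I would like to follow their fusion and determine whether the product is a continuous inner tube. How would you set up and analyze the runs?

Keep the standard REBO-II parameters and run the anneal you have planned. Confined fusion needs special treatment when the guests are hydrocarbons, whose hydrogen blocks new carbon bonds but is also needed to cap a flat ribbon. Your C60 guests contain only carbon, so altering the C–H attraction would have no effect. A curved, closed product is also what you should expect from fullerenes.

Minimize the starting structure, heat it under NVT conditions with a short time step, such as 0.1 fs, and save frames throughout the hold. Check that the host wall stays intact. Track bonds between the original cages, the size of the largest connected guest cluster and the numbers of five-, six- and seven-membered rings.

After cooling and minimizing, plot the guest radius along the axis. A continuous tube has an open interior and a fairly even radius, while partly merged cages retain narrow necks. Repeat with different orientations and velocities. If necks remain, report partial coalescence, since nanoseconds may be too short to smooth them out.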